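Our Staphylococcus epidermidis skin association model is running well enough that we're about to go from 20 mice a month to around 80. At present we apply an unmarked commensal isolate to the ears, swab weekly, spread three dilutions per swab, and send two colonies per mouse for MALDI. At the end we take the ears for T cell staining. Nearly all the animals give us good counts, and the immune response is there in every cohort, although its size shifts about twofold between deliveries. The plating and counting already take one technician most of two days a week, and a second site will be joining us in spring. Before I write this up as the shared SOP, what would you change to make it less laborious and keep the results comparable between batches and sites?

I'd replace spread plating with track plating, running 10 µL of each dilution down one square plate, with dilutions made by multichannel. Validate it against your current method for one cohort. Since colonization is reliable, swab only at baseline, week one and endpoint, and limit MALDI to odd colonies and a few per cage. MALDI can't distinguish your isolate from resident S. epidermidis, so add a strain-specific PCR spot check.

For comparability, include vehicle controls and a standard associated group in every delivery, analyze with batch as a block, and replicate across cages. Twofold shifts are unsurprising.

Give both sites the same frozen seed lot, and specify inoculum CFU, mouse vendor, age, sex, swabbing technique, ear digestion and gating. Use counting beads, and run one matched cohort at both sites first.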